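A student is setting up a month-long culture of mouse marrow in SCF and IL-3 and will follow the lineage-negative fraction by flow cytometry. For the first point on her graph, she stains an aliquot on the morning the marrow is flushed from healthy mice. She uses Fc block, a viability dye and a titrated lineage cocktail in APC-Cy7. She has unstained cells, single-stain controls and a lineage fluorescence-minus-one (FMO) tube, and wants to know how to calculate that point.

A hasty analysis would see IL-3 in the protocol, assume that dim events are artifacts, and raise the gate, thereby counting real, weakly stained lineage cells as negative. The right boundary follows from the sources of the signal.

A cell's reading in the lineage channel is the sum of autofluorescence, residual spillover from other dyes, nonspecifically bound lineage antibody and specifically bound lineage antibody. An unstained tube contains only the first term. An FMO contains the first two. It therefore represents a negative cell well whenever the third term is small.

That term becomes large after weeks in IL-3, when mast cells accumulate and bind antibodies nonspecifically. The resulting error is approximately the mast cell fraction multiplied by the share of them that cross the FMO gate. Such cultures call for heparin and a boundary drawn from matched isotype controls in the otherwise complete panel.

This aliquot, however, was stained on the day of harvest. Mast cells are very rare in healthy fresh marrow, so the first factor is nearly zero, and so is the product. Fc block and titration address the ordinary sources of unwanted binding. The usual FMO gate is appropriate, and the calculation proceeds as follows.

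1. Compensate with the single-stain controls, so that other dyes do not shift the lineage signal.
2. Select live single cells identically in the FMO and the full stain, since dead cells and doublets can appear falsely positive.
3. Put the boundary at the upper edge of the FMO distribution, which marks how bright a negative cell can appear.
4. Transfer that boundary unchanged to the full stain.
5. Divide the number of cells below it by the number of live single cells, and multiply by 100.

That percentage is the first point on her graph, and it needs no correction for mast cells.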